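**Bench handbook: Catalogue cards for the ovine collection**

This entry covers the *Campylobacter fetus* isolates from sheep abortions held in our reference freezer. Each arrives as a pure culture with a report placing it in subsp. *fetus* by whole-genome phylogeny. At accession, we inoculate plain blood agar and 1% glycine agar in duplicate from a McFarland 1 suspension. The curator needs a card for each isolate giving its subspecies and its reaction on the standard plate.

1. Note the basis of the identification. When a name depends on biochemistry, growth at 1% glycine is insufficient, because subsp. *venerealis*, including biovar intermedius, can tolerate 1.1%. Such isolates need a range of concentrations and growth above 1.1% to be called *fetus*. These isolates were named from their genomes, so the routine plate is all the card requires.

2. Incubate microaerobically at 36–37°C for about three days. Constant conditions keep the cards comparable.

3. Examine the plain agar first. If growth is poor, repeat with a fresh culture, because a weak inoculum makes a blank glycine plate meaningless.

4. Score the glycine plates as growth or no growth, and write "1% (w/v)" beside the score so that later users know what was tested. Growth is expected. Repeat a negative or split result to check for a plating or medium fault.

5. Enter "subsp. *fetus*, identified by genome phylogeny," cite the report and file the card. Extra glycine concentrations are unnecessary, since they would offer only presumptive support for an identity already established.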